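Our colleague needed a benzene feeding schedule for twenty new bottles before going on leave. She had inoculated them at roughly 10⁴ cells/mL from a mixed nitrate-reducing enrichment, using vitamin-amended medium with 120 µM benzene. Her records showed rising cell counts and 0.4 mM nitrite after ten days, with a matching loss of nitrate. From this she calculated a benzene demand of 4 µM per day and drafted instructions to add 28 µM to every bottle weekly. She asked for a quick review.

Dividing nitrite by ten and then by elapsed time is the usual way to get a feeding rate, but it credits benzene with all the nitrate reduction. In a very dilute transfer, organisms that cannot degrade benzene may grow first, apparently on medium additives. Her steady, matching changes in nitrate and nitrite fit that early phase. The original dose is probably almost intact, and weekly additions would pile more benzene on top of it.

The schedule should be replaced with a rule that a bottle is fed only after gas chromatography shows a loss. Whoever covers her leave should measure each bottle, use uninoculated bottles to recognise physical losses, and replace only what has gone. Some bottles may empty while others have yet to start, so they should be sorted into waiting, degrading and depleted groups. A feeding rate should come from successive benzene measurements in the degrading group.

Nitrate and nitrite should be measured at the same visits. Plotting nitrite against nitrate consumed will show when accumulation drops below one-for-one, and plotting benzene against nitrite will show whether degradation begins there. Slower nitrite accumulation may therefore mean that demand is just starting. Converting even background-corrected nitrite at that stage could underfeed the cultures severalfold.

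To check the cause, she should add benzene-free and vitamin-free bottles, because the evidence against vitamins rests on timing and other donors may contribute. With denitrification assumed, electrons accepted equal 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The excess over benzene-free bottles should approach 30 per benzene lost, less the share used for biomass.

Finally, total growth should not determine which bottles get more substrate. To follow the degraders, she should multiply their copy-number-corrected 16S fraction by the total count.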